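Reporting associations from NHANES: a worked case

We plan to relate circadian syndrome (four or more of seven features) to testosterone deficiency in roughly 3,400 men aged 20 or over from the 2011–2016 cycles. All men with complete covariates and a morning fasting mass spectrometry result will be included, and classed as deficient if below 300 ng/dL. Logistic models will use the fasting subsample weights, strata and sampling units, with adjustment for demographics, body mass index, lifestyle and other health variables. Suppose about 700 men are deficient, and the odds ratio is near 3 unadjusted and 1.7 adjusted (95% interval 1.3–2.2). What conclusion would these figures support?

Testosterone enters this analysis only as a yes-or-no outcome. Hormone concentrations are skewed, and a few extreme values could pull a linear regression of concentration, so it is natural to ask whether they could create this association. Here, however, a man at 20 ng/dL counts exactly as one at 290, and a man at 1,500 counts exactly as one at 310. Circadian syndrome is also binary. With about 700 deficient men among 3,400, a handful of unusual results could not plausibly generate an odds ratio of 1.7, and there is no reason to trim them.

The figures support a positive association. After adjustment, men with circadian syndrome have about 70% higher odds of testosterone below 300 ng/dL, with the interval compatible with roughly 30% to 120% higher odds. The survey weights and design variables allow this estimate to be applied to the non-institutionalized US adult men whom the sample represents. The fall from about 3 to 1.7 suggests that the covariates, probably body mass index in particular, account for a substantial part of the crude relationship.

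A suitable report would read: "Circadian syndrome was associated with higher odds of testosterone deficiency, defined by a morning value below 300 ng/dL, after adjustment for measured covariates (odds ratio 1.7, 95% confidence interval 1.3–2.2)." As both were assessed at the same time, the finding concerns their co-occurrence and does not establish that either causes the other.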